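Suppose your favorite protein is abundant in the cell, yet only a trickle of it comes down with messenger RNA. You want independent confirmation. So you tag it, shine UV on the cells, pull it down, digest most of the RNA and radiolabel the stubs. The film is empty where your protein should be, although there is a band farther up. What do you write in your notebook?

It is tempting to write "no binding, one contaminant." But that assumes all copies of your protein behave alike. A few copies that bind well and migrate differently would also give you a weak hit.

So probe that very membrane for the tag, and expose it long enough to see faint species. Does one sit under the radioactivity? Are both signals missing from untagged cells, and does the label require UV? If so, give that species its own score: radioactivity minus background, divided by its own unsaturated tag signal. Do likewise for every other form.

Now find it in the unirradiated lane. If it is there, crosslinked RNA didn't cause the shift, but the form could still have arisen in your tube. Before saying "subpopulation," exclude cleavage after lysis, especially for bands running low. Incubate the lysate, try protease inhibitors and tag the opposite end. The precedent for such subpopulations is slim, so these checks matter.

And don't declare the main band inactive. Its RNA may simply be hard for the kinase to reach.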